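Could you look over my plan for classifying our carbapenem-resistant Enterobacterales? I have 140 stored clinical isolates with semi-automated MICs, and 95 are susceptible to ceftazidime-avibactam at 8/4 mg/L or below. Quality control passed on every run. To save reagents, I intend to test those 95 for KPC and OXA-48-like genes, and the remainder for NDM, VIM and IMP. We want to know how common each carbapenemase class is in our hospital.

Run all five targets on all 140 isolates. Your split would miss any metallo-β-lactamase (MBL) in the susceptible group. These enzymes depend on zinc, and some active producers read susceptible at the levels in ordinary media. Passing quality control will not expose this, and microdilution can repeat the error.

Until the PCR is back, treat KPC, OXA-48-like enzymes, and ESBL or AmpC with porin loss as likelier in those 95, with MBLs less likely but still possible.

Next, divide the number of susceptible MBL carriers by the number of all MBL carriers. That is your local miss rate. You cannot borrow it from elsewhere, since it could be anywhere from zero to about a quarter.

For each susceptible carrier, establish whether the enzyme works by EDTA-modified carbapenem inactivation. If there is no activity, sequence the gene, which may be truncated. If there is MBL activity, compare replicate MICs with and without zinc sulfate at several additions from 0.07 to 0.17 mM, including control strains and growth controls. Evidence for supplementation is thin, so keep those MICs out of routine reports. Finally, flag the carriers' susceptible results to their clinicians.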